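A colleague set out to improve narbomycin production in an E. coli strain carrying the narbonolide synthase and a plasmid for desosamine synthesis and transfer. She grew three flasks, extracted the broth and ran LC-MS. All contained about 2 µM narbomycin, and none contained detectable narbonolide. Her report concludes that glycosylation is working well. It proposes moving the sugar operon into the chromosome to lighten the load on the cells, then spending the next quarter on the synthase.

Accepting this report would treat sugar supply as sufficient and could forfeit a tenfold gain. Sugar genes can cut total polyketide production to a few percent of its former level without leaving any free aglycone. Her flasks cannot distinguish that from a weak synthase. I recommend the following revision.

1. Add the missing control, a matched strain lacking the sugar genes. Calibrate narbonolide and narbomycin individually and verify their recoveries, because the amino sugar alters ionization and partitioning. From molar concentrations, find R = (narbomycin + residual narbonolide)/(control narbonolide). If R is close to one, her synthase plan stands. If it is much lower, address sugar metabolism first, reading 1/R only as approximate scope for improvement.

2. For a low R, knock out whichever of rmlC, wecDE and vioAB the host has. This is the most valuable change, because those pathways divert TDP-4-keto-6-deoxy-D-glucose from desosamine. Retain rmlA and rmlB to produce it.

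3. Ready the assay for a ten- to twentyfold increase. It should span about 1 to 60 µM, or up to 200 µM once changes are stacked. Inject the normal dilution and further tenfold and hundredfold dilutions.

4. Try more sugar gene copies in the knockout host, for example by keeping the plasmid alongside an integrated operon. Integration alone, with the competing pathways intact, could cost a third to a half of her titre.

5. Then tune an editing thioesterase and restore any replaced native docking domains. These offer smaller gains that can multiply the earlier ones.

At each stage, she should run biological triplicates against the parent, advance the strain with the most narbomycin and update R. Support for these effect sizes is confined to a narrow range of shake-flask conditions, and the loss of output is unexplained, so her own comparisons must establish the benefit.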